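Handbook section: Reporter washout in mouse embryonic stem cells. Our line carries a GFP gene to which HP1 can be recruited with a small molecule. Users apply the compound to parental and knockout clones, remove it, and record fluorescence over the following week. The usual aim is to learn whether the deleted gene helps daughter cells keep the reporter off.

1. Before washout, overlay each clone's full GFP distribution with silenced parental and untreated controls. Weak initial repression later resembles forgetting.
2. Check even clones expected to silence better. Limited fission yeast evidence shows that a mutation can increase native heterochromatin spreading yet weaken tethered silencing.
3. If baselines match, divide the final off fraction by the initial one. Compare by doublings too, since slow growth exaggerates persistence.
4. Otherwise, report altered initial silencing and leave inheritance unresolved, because dividing cannot equalize the chromatin that the clones started with.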